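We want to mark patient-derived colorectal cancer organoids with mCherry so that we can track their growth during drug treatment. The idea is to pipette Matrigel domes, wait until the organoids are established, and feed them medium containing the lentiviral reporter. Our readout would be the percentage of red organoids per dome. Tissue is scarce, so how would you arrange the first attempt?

I would spend a few wells choosing the gel, with Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels as the favorite. In patient-derived triple-negative breast cancer organoids, set Matrigel blocks nearly all lentiviral labeling from the medium, while that mixture lets about nine in ten light up. The benefit has not been established for colorectal lines, and ordinary domes could waste your tissue.

Seed organoids in the mixture, in pure Matrigel, and in Matrigel diluted 1:1 with medium. The last condition tells you whether dilution alone is enough. Once the gels have set, give each the same vector dose overnight. Also transduce one sample in suspension before embedding, to show that the vector works in these cells, and leave another without vector to define background fluorescence.

When mCherry has had time to appear, count red organoids and inspect the domes. Adopt whichever gel labels well and keeps its shape. If only the suspension sample is red, move transduction ahead of embedding. If nothing is red, check the vector and dose before using more tissue.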